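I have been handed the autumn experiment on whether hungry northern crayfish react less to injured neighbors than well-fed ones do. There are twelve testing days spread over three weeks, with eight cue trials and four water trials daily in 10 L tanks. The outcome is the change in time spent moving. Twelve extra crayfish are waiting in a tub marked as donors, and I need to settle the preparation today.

If I use one donor per day, I cannot tell an odd donor from an odd day. Nor should I need twelve, since promptly frozen rinse works for about a month.

I will take three, including both sexes, chill them for ten minutes and split them along the midline, without anesthetic. Cutting both claw palms and three abdominal joints exposes ten faces per animal. Flushing each with 10 mL gives 300 mL altogether. Filtered and pooled, that fills fifteen 20 mL tubes for immediate storage at −20°C, leaving three spares.

One thawed tube, made up to 200 mL, covers a day. I will release 20 mL about 5 cm from each animal and discard leftovers after 3.5 hours. That dose could swamp a subtle hunger effect, so I should pilot hundredfold to thousandfold dilutions, though graded responses there are unconfirmed.

Experience with freezing varies between labs, so I will check that (after − before)/before stays lower with cue than with water across all three weeks. Both five-minute periods get food odor, and I will require 30 seconds of baseline movement.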